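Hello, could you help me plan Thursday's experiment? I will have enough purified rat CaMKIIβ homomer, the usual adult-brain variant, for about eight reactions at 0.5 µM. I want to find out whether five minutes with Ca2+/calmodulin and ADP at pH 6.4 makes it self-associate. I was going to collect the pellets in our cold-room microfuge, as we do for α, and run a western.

Book the ultracentrifuge for Thursday. The microfuge's 16,000 × g suits α, but it leaves induced β looking almost like its control, whereas 100,000 × g reveals a clear increase.

Pre-clear the stock, then divide your eight reactions into four pairs. Induce one tube of each pair as planned. Keep its partner at pH 7.4 in 50 mM EGTA without calcium, calmodulin or ADP. Give every tube 30 min at 100,000 × g and 4 °C, then blot the pellets and supernatants. Score β by how far each induced pellet exceeds its partner.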